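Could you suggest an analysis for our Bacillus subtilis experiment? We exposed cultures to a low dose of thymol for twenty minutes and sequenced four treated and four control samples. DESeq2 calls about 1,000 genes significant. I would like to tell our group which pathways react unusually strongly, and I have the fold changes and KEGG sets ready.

Start by measuring how much each gene normally varies across hundreds of diverse B. subtilis samples. Raw fold changes reward habitually variable genes and hide constrained pathways.

Fit the standard deviation of normalized log expression against its mean by LOESS. Each residual plus the average fit is that gene's plasticity. For significant genes, fit log10|log2 fold change| against log10(plasticity), separately by direction. Run enrichment on sign × (10^residual + 10^(mean fit)), checking that magnitude no longer tracks plasticity. Report your conventional ranking too, and verify new hits, because validation remains limited.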